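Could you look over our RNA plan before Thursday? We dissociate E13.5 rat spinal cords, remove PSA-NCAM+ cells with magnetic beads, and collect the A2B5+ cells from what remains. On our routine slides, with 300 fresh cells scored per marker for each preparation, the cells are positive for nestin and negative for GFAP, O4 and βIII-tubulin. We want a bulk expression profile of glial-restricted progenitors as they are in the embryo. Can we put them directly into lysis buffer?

Lyse the cells straight after selection, as you propose. Keep them cold, hold the interval from dissection to lysis steady, and use independent litters as biological replicates. Check RNA integrity before making libraries.

Direct lysis goes wrong when neurons share the A2B5+/PSA-NCAM− phenotype. That happens in E15 rat dorsal telencephalon, where roughly four fifths of the selected cells are postmitotic neurons and repeating the sort retains them. Such preparations need about a week in defined medium with bFGF on fibronectin/laminin, with two passages, so that the neurons die or are left behind.

Your slides show that the fresh spinal cord cells already lack βIII-tubulin. Provided the antibody stains neurons in unsorted tissue, zero positives among 300 cells puts contamination below about 1% with 95% confidence. There is nothing substantial for selective culture to remove, and a week in a dish could move expression away from the embryonic state you want.

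Keep making those slides, and assess contamination afresh if you change region, age or species.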